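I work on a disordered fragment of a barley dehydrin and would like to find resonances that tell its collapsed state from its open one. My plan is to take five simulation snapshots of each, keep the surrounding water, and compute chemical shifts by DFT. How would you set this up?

Screen with PPM first, then, if necessary, with DFT in COSMO continuum (dielectric 78.4) without explicit waters. For very compact versus very extended forms of a disordered, proline-rich peptide, waters improve amide proton shifts but wipe out most separation at your sample size. Your dehydrin may behave similarly, and labs disagree, so choose several residues beforehand and compute identical frames with and without a 4 Å shell. Keep it where useful separation persists. Across all atom types, shortlist nuclei whose state means differ by more than 3.29 pooled standard deviations.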